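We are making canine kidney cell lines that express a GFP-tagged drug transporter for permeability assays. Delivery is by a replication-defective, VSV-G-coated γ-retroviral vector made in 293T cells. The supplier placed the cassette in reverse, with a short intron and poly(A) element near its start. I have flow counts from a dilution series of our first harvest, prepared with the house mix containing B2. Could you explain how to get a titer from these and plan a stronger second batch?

Each green cell in your counts traces back to a genome that was transcribed, packaged and delivered. With a reversed cassette, producers also transcribe the opposite strand, and the two RNAs can pair and depress output. Your intron should prevent this by ending the opposing transcript, then splicing out of the genome before packaging. The house mix thus treats a problem your vector was built to avoid, and B2 can itself lower titer.

1. Verify the design. The intron must follow the genome's direction, with its antisense poly(A) signal trimmed so that it cannot terminate the genome. The insert belongs 10–30 nucleotides past the internal transcription start.
2. Look for splice sites bracketing the packaging signal. They could cause missplicing, so use a backbone without them if possible.
3. Make the second batch with transfer, packaging and envelope plasmids only. This is the main change.
4. Expect little GFP from the plasmid in producers, and do not discard dishes for looking dark.
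5. Select dilutions below 20% positive. Multiply the positive fraction by cells seeded and divide by mL of supernatant to obtain TU/mL. Brightness equal to an intron-free control indicates good splicing.
6. If yield remains low, suspect that VSV-G is carrying spliced progeny back into the 293T cells, where paired RNA can form again. Try V-ATPase knockdown, or apply 20 nM bafilomycin A1 for the three hours preceding the medium change on the day after transfection.
7. Evaluate one change at a time across at least three paired productions, filling out the DNA with empty plasmid.

The B2 penalty is known from ecotropic vectors, and the partial benefit of blocking acidification from lentiviral ones. Neither is established for your combination, so put both through step 7 before fixing the recipe.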